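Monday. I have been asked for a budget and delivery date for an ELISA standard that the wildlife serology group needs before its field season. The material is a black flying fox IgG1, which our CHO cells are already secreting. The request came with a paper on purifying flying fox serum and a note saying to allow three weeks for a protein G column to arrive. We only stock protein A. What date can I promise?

Serum can hold several IgG subclasses with different resin preferences, but my cells make just one. That paper therefore cannot rule out protein A for me. What counts is my subclass and its Fc contact residues, and recombinant black flying fox IgG1 purifies on either resin. I will run our protein A column tomorrow, save the flow-through, and follow the heavy chain through load, flow-through and eluate. Equal yields are not established, so I will quote after measuring recovery. I will order protein G only if substantial intact antibody escapes a column loaded below capacity.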